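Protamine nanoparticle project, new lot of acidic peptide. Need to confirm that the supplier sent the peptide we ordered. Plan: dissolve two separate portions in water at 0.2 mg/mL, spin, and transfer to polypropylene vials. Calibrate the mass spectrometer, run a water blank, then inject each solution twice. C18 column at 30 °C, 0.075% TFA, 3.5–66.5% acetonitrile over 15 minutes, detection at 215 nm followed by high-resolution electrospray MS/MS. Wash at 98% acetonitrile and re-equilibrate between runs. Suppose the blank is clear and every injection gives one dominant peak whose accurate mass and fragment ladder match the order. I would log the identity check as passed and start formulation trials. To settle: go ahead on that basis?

The claim being logged is that the lot contains the ordered peptide, so each concern matters only if it could produce a false match.

An acidic peptide may dissolve poorly in unbuffered water or lose solubility in TFA, and spinning could remove undissolved material. That would undermine a concentration measurement, but two separate portions each giving a dominant peak of the right sequence show that enough dissolved for identification. A very polar peptide might also escape retention, and TFA suppresses electrospray signal. Those problems would produce missing or weak data, whereas the supposed result includes both an accurate mass and a matching fragment ladder.

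Carryover from an earlier lot could give a misleading match, but the clear blank and intervening washes make that unlikely. Calibration guards against mass error, and high resolution readily distinguishes the roughly one dalton shift from deamidation or an incorrect terminal amide. The ladder tests residue order, which intact mass alone cannot.

Routine fragmentation does not generally distinguish leucine from isoleucine or D from L residues, and may miss isoaspartate. These are ordinary limits of an identity check, and nothing stated suggests such a substitution. Counterions and water affect the amount of peptide per milligram, and hence the charge ratio with protamine, but that concerns content during formulation and does not alter identity. Protamine itself is absent from these samples, so complex formation cannot distort the analysis.

None of these risks is strong enough to justify another test. Given the stated results, the chance that the supplier sent the wrong peptide is low, and confidence in the identification is high. Log the identity check as passed and go ahead with formulation trials as planned.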